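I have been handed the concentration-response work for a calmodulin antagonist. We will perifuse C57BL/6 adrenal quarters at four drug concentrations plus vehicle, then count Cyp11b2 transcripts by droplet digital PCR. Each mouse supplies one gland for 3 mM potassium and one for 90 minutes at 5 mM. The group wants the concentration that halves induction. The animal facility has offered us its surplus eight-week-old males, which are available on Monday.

A quick run on those males would probably give a flat curve, and I might call the drug inactive when potassium had never induced anything. Male fragments should stay around 1.0-fold under these conditions, while female fragments roughly double the transcript. Counting droplets cannot recover a response that the tissue never made.

So I will request females, even if that delays us. Filling spare places with males would only compress the curve. I will also keep the overnight diet below 0.02% potassium, although its necessity has not been tested.

For each gland I will divide Cyp11b2 copies by reference copies, then divide the stimulated ratio by its partner's to get fold change, F. First I need a vehicle pilot near F = 2, and 10 nM tacrolimus should bring that to about 1. Then I can fit remaining induction, (F_drug − 1)/(F_vehicle − 1), against concentration. With males, that denominator would be nearly zero.

The evidence against using males is modest. I could check a few beside females, keeping their data separate.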